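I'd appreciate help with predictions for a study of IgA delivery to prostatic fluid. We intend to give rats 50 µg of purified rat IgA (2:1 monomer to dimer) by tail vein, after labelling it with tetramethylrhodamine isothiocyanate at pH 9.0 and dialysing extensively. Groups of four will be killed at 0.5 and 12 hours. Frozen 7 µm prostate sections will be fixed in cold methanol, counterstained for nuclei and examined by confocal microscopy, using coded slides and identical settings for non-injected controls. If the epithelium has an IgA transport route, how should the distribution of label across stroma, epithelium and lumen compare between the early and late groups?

You should expect the label to shift from stroma towards lumen. At 0.5 hours, most of it should lie in vessels and the surrounding stroma, perhaps with some along the basolateral epithelial surface and in early vesicles, and little in the lumen. By 12 hours, stromal signal should have fallen, and a larger share should be in apical vesicles and luminal secretion. That is the direction in which the polymeric immunoglobulin receptor carries its cargo. It transports only the dimer, which rat liver also clears rapidly into bile, so the signal may be modest and some monomer may linger in the stroma.

What could undo this reading is that any labelled protein might make the same journey. Epithelia take up some surrounding fluid indiscriminately, and plasma proteins such as albumin do reach prostatic fluid in small amounts. Your non-injected controls account for autofluorescence but cannot measure this. How large would it be? A 50 µg dose in roughly 10 mL of plasma starts at about 5 µg/mL and falls from there. Tight junctions restrict leakage, and much of the protein taken up in bulk goes to lysosomes, so this route should give mainly intracellular specks and faint luminal label. It would add to the predicted shift and could not reverse it.

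It does limit what you can infer afterwards, particularly from a weak signal. To claim that the route is selective for IgA, include rats given similarly labelled albumin or monomeric IgA and compare lumen-to-stroma ratios.

Under your assumption that a transport route exists, the prediction holds: label should be mainly stromal at 0.5 hours and relatively enriched in the apical epithelium and lumen at 12 hours.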